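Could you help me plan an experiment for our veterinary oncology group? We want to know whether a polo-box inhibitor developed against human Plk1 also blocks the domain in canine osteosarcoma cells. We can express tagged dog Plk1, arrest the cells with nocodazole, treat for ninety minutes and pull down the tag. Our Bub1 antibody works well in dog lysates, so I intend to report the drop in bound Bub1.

Bub1 comes down because Cdk1 phosphorylates its docking site. Inhibiting Plk1 probably weakens Cdk1, so roughly half that signal can vanish without competition, despite nocodazole or okadaic acid.

Instead, validate an antibody for dog PBIP1/CENP-U, which Plk1 primes itself. Divide its phosphorylated band by precipitated bait, and report 1 − (treated ratio / vehicle ratio). Confirm that its phosphorylation persists in the input.

Repeat with inhibitor-resistant Plk1 that still binds phosphopeptide, where any loss is indirect or off-target. Findings vary between laboratories, so test both partners this way in your canine cells.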